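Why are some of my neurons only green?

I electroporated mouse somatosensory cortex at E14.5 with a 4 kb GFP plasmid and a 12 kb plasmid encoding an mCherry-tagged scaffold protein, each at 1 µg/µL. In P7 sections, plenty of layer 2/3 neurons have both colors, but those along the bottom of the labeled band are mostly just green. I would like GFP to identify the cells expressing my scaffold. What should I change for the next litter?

The usual first move is to add more scaffold plasmid, since equal masses give it a third as many copies. That corrects molarity but leaves a bias in delivery. Tissue appears to act like a gel: small DNA penetrates farther, reaching older cells already leaving the ventricle. Large DNA mainly reaches the ventricular surface, whose later-born neurons settle nearest the pia. That would explain your deep green fringe. If the large plasmid were simply diluting out, the green-only cells would be on top.

The change that matters most is to put GFP in a plasmid of about 12 kb. Run both preparations uncut to check that they are similarly supercoiled, and handle them cold. Mix them at equal molarity, keeping total DNA at or below about 4 µg/µL.

The evidence comes from few brains, and penetration is inferred from expression, so run a pilot. Compare the distances of green and red somata from the pia within each brain, using animals as replicates. Swap the fluorophores too, since deeper cells are generally dimmer.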